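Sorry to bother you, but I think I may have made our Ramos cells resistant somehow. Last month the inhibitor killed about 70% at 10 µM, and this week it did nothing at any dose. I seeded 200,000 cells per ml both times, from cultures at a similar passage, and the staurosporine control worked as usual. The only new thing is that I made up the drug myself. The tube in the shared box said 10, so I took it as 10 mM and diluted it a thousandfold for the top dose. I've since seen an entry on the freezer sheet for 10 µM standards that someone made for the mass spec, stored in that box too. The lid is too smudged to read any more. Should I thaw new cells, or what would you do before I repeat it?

There's no need to thaw new cells. You most likely picked up a 10 µM mass spec standard, so your thousandfold dilution gave a top dose of 10 nM, which would explain the flat curve. Ramos cells are very unlikely to become completely resistant without prolonged exposure to the drug, and the staurosporine shows that they still die normally and your assay works.

Here is what I'd do before repeating:

- Set the smudged tube aside and ask whoever made the standards whether it is theirs. They may recognise it, or be able to run a diluted sample against a known standard, where a thousandfold difference will be obvious.
- Get a stock you can trust, ideally the one used last month. Otherwise, make 10 mM in dry DMSO from powder, using the molecular weight on that vial, since salt forms differ. For a molecular weight of 500, that is 1 mg in 200 µl.
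- Make small aliquots labelled on the side and lid with the name, concentration including units, date and your initials. Use freezer labels or solvent-resistant ink, and suggest that the standards get their own box.

Then repeat with your current cells at 200,000 per ml and the same incubation time. Your dilution was right for a 10 mM stock: 1 µl per ml gives 10 µM and 0.1% DMSO. Keep that DMSO level in all wells, including the vehicle control, and include staurosporine again. If you get about 70% killing at the top dose, the matter is settled.

If a trusted stock also does nothing, check that it has fully dissolved and isn't precipitating in the medium. Only then would I test for mycoplasma and compare your culture with a fresh thaw.

Record this week's run as having an uncertain stock concentration and leave it out of the analysis. It's an easy mistake with a tube labelled only "10".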